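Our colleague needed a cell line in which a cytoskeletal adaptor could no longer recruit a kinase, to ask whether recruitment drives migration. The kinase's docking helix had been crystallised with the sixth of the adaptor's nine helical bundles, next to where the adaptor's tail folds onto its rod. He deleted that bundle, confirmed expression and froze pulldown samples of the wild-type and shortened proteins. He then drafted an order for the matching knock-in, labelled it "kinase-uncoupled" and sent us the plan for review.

Hold the order, because this allele could recruit more kinase than wild-type does. The migration result would then be read backwards.

Each bundle contributes roughly its accessible fraction divided by its dissociation constant, and below saturation these contributions add. A mostly closed adaptor offers little access to any of them. Cutting beside the tail contact removes one site but may expose several similar ones. If other bundles recognise the helix, increased binding is the better prediction, and substituting a destabilising point mutation would carry the same risk. Loss would be expected for a unique site, and no gain for an adaptor that is already open. Support for this reasoning is thin, so check it on this adaptor as follows.

1. Map the deletion against the known closing contacts.
2. Remove the kinase's helix, or replace its most buried hydrophobic residues with alanine. This should prevent docking at every bundle while leaving the adaptor intact.
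3. Run AlphaFold Multimer on the helix with each bundle, rejoining any split bundle according to the structure. Rank by low interchain predicted aligned error and consistency across the five top models. Discard the ranking if a known binder and non-binder look alike.
4. Test short fragments containing bundle six, each candidate and a predicted negative. Longer fragments locate only a region, and any that dimerise could bring down endogenous adaptor.
5. Compare the full-length proteins in three or more pulldowns, dividing kinase signal by captured bait. Show the tag-only background, since wild-type may barely exceed it.

If the deletion keeps or gains binding and other bundles bind alone, there are additional sites, and the crystal structure can still be right. Confirm that the helix mutant eliminates the extra binding. Attribute it to opening only after testing a separate activating mutation with and without the deletion.

For the migration study, the validated kinase helix mutant is the better knock-in.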